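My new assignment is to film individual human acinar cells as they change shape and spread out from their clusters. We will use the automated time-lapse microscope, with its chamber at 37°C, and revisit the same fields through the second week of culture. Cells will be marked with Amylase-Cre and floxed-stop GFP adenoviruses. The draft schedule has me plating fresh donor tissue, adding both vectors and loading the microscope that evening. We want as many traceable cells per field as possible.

The first night needs to be spent in the refrigerator. In the heated chamber, the cells would start turning duct-like at once, and the promoter I need for Cre would weaken during vector delivery. At 4°C they remain acinar, yet adenovirus still transduces them. Presumably vector builds up overnight, and Cre is made on rewarming before the promoter closes down. I cannot squeeze this into an afternoon, because three cold hours may do worse than three warm ones.

Here is my revised schedule.

1. On isolation day, I rinse the intact clusters twice in PBS, allowing five minutes for settling each time.
2. I take them up in chilled, serum-free Advanced RPMI containing antibiotics.
3. I add each vector at a multiplicity of 100, working out its volume as 100 × cell number ÷ infectious titre.
4. I leave the tube at 4°C until morning.
5. I wash off free virus and plate in medium with 5% fetal bovine serum, at about 10 mL per 100 µL of settled tissue.
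6. I grow the cells at 37°C and feed them on alternate days.
7. After about five warm days, I count green cells per nucleus and choose my fields. A dark sample straight from the refrigerator tells me nothing, since hardly any reporter is made there.

I will plan the number of fields around a quarter or so of cells being green. The method has had little independent checking, so some wells will get the same donor's cells infected overnight at 37°C. Reporter-only wells will reveal leakiness, and constitutive GFP adenovirus will show whether delivery worked.

I also need to fix a sister plate early to confirm that the label is in acinar cells. Once warm, they will lose amylase and gain CK19 and SOX9, so staining after the film ends cannot settle that.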